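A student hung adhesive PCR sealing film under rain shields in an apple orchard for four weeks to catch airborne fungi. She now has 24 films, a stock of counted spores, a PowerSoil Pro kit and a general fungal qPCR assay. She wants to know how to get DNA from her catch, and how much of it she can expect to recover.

**Question 1. What should go into the extraction tube, and why?**

The film itself should go in. Soaking it in acetone or ethanol, discarding it and extracting the dried residue can erase the whole qPCR signal. The reason is unsettled: spores may remain stuck, residue may be lost in transfer, or dissolved glue may spoil purification. Bead-beating the film yields roughly as much DNA as pipetting the same spores straight into the tube.

The adhesive must survive beating, however. Bio-Rad Microseal 'B' does, whereas carbon tape sheds clumps and can give nothing. Any other material should be spiked, beaten and inspected first.

**Question 2. How should she carry out the extraction?**

She cuts a 3 × 1 cm piece and folds it loosely, with only its edges meeting, so beads can strike the glue. It goes into a PowerSoil Pro bead tube with 800 µL of lysis buffer. She runs three 45-second cycles at 4.5 m/s with 15-second pauses, cools the tube on ice, and repeats both the beating and the cooling. She then completes the kit protocol, eluting in about 36 µL. Because spores can land unevenly, she compares several pieces per film.

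**Question 3. How can she measure recovery?**

She dries a tenfold spore dilution series onto film overnight, then extracts it beside matching aliquots without film, unused film and reagent blanks. From her qPCR standards she fits Cq = m × log10(copies) + b.

- Efficiency is 10^(−1/m) − 1.
- Total copies are 10^((Cq − b)/m) × elution volume / template volume.
- Relative recovery is film copies divided by no-film copies, and should be near one.

Her detection limit is the smallest load that amplifies consistently. Support for the method is limited to a few spore types with little replication, so she should run this check before cutting the orchard films.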